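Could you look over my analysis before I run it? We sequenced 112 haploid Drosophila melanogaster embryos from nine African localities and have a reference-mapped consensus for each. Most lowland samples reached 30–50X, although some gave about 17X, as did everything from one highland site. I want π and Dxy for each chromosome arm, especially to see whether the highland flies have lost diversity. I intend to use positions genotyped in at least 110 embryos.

Genomes with fewer reads look more like the reference and each other than they really are, so your highland flies could appear depleted regardless of their history. Requiring 110 calls may disguise that while discarding much of the real variation, because polymorphic positions fail most. I would drop that rule.

1. Mask low-quality, heterozygous and indel-adjacent calls embryo by embryo. Score each pair as differences per jointly called base, including monomorphic bases.
2. Against depth, plot reference distance and mean distance to a fixed panel similarly related to all nine localities. Keep embryos beyond the point where the rise flattens.
3. For each arm, average their within-locality distances for π and between-locality distances for Dxy.
4. If the highland embryos miss the cutoff, divide their π by that of your 17X embryos from a single well-sampled lowland locality, using the same regions. A ratio well below one would support lost diversity.
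5. Check that any residual depth trend is smaller than your contrasts, and rerun without inverted arms and admixed tracts.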